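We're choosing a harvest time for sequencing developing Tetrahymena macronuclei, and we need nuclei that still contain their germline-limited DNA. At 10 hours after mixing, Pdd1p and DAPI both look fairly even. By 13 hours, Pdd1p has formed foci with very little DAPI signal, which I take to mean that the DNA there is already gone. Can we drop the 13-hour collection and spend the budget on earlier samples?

Keep that collection for now. Pdd1p bodies look depleted with DAPI but label heavily with anti-DNA antibody, so the DNA you want is probably concentrated inside them. That rests on qualitative imaging, so check your 13-hour cells. Co-stain for Pdd1p and double-stranded DNA using antibodies from different hosts, include a DNase control, and compare foci with nucleoplasm. Another dye might repeat DAPI's error, whose cause is unknown. In parallel, run FISH for a repeated eliminated element. If both signals fill the foci, harvest then, remembering that DNA still present may already be excised.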